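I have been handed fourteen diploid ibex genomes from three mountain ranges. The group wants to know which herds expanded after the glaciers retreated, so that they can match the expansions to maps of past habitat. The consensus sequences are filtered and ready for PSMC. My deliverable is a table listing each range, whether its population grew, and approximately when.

First I need three runs per animal, changing only `-p`: `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. For each ibex I will keep whichever has the least extreme recent spike, scored as an interval's effective size divided by that of its higher neighbor. There is no validated cutoff, and if all three look clean I will keep the unsplit run.

My worry is that one inflated interval would enter the table as a postglacial expansion. I could save time by splitting the first interval for everyone, but that can cure one animal's curve and put a false peak into its herdmate's. Even two matching split runs need the unsplit comparison.

Next I will check that older history agrees across patterns and that herdmates look alike, then bootstrap the chosen runs. Only rises that span several intervals and survive the comparison are candidates for growth. A lone spike in all three gets "unresolved." Differences between ranges must also appear under a shared pattern. I will leave out roughly the last thousand generations and cross-check the younger history with SMC++.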